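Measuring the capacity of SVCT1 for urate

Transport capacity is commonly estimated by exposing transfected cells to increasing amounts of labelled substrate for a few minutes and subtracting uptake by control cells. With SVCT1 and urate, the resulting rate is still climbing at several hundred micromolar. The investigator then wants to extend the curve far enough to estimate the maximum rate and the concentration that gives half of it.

Neutral buffer cannot readily dissolve the urate required, whereas pH 10 buffer accommodates 1.5 mM. Five-minute SVCT1 urate uptake is approximately unchanged at pH 10, so predictions that deduct for dianion formation or alkaline injury wrongly dismiss a useful condition.

This tolerance is only lightly documented and should be confirmed. Measure control-subtracted uptake of 10 µM urate in sodium-matched buffers at pH 7.4 and pH 10, the latter containing 20 mM CAPS. When uptake matches and cells remain intact, collect the full curve at pH 10 and report its constants as specific to that pH.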